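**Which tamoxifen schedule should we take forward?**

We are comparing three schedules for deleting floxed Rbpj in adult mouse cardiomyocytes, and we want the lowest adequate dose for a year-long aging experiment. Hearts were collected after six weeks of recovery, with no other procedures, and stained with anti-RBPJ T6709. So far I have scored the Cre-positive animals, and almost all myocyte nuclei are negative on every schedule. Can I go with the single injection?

**Best answer:** Those counts cannot choose your dose. T6709 staining follows Notch activation, so resting hearts can look negative even with no deletion. Restain spare sections, including Cre-negative controls, with a total-RBPJ antibody such as Cell Signaling's rabbit monoclonal D10A4. For each schedule, divide the fraction of positive myocyte nuclei by the control fraction and subtract the result from one. Then choose the lowest dose giving enough protein loss. Experience with T6709 varies among labs, so check by putting both antibodies on your Cre-negative hearts.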